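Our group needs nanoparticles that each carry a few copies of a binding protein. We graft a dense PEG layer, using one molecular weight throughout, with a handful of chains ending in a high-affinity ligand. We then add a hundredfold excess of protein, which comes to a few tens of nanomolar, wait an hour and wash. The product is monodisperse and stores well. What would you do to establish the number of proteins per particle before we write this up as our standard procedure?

Your ligand count is only an upper bound, and taking it as the loading could put you out tenfold. When tether and background are equally long, the ligand probably spends most of its time inside the brush. Even streptavidin and biotin, which associate at about 10⁷ M⁻¹s⁻¹ in solution, can slow to 10²–10³ M⁻¹s⁻¹ there. A monodisperse product may be mostly bare.

First, and above all, shorten the background so that the ligand stands clear. A 5 kDa tether among 3 kDa chains is a sensible choice. Where matched lengths are essential, start at micromolar protein.

Second, replace the excess ratio with a kinetic estimate. The filled fraction is about 1 − exp(−kCt), for in-brush association constant k, protein concentration C and time t. Taking k as 300 M⁻¹s⁻¹, an hour gives about 2% at 20 nM and nearly 90% at 2 µM.

Third, prepare three batches spanning that range in tenfold steps, always feeding particles slowly into stirred protein to keep aggregation low. Include a reference with protruding ligands, loaded until its activity stops rising with concentration.

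Fourth, wash every batch, match the particle concentrations, and measure how fast particles initially attach to a ligand-coated surface. Deduct attachment to a blocked control. Make sure that capture is much slower than delivery to the surface, or transport will conceal the differences.

Fifth, multiply each sample's rate relative to the reference by the saturated loading N, which cannot exceed the ligand count. This gives the mean loading m, and Poisson statistics give an empty share of exp(−m). A relative rate under 1/N means that some particles must be empty, and these should drift past without binding.

Finally, vary the incubation time to see whether unfilled sites are merely slow or permanently inaccessible.

Report the loading as an estimate, since it assumes that capture rises linearly with protein number. Support for these figures is narrow, and a different coupling chemistry needs its own concentration series.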